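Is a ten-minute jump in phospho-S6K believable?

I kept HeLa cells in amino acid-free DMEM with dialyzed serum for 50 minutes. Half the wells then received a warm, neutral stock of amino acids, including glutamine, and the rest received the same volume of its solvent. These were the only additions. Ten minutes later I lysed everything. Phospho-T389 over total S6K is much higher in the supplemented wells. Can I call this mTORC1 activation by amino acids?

Best answer: Yes, you can. That reading becomes doubtful when people make amino acids accumulate by stopping translation with cycloheximide. The drug also prevents replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1 that appears to be short-lived, so part of the signal could come from losing it. Your wells received only amino acids or solvent, which left protein synthesis free to continue. You have no need to track NPRL2. Compare the ratios across independent repeats and report the increase as a response to amino acids.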